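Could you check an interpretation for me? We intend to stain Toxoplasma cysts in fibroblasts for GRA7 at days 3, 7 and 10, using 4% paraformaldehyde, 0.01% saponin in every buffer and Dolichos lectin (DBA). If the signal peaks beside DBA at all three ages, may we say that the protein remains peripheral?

Long exposure to an extracting agent always makes me ask whether the target can be washed off. That artifact requires an association weak enough to yield. GRA5 has one in mature cysts, where continuous saponin removes its rim and imitates relocation.

Your protein is GRA7, which tolerates this treatment, and your ages are all ones at which it allows DBA to reach the wall. So yes, you may. Keep 0.01% saponin throughout as planned, measure each cyst at its widest plane, and report the fraction with a peripheral peak at each age. Describe that signal as lying at the wall or membrane, since confocal imaging cannot cleanly separate them.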